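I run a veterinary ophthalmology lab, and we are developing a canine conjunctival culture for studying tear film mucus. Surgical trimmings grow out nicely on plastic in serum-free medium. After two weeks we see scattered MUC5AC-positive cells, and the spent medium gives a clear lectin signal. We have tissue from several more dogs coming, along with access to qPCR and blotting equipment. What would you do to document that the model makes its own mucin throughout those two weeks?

Most people would start by counting stained cells and assaying the final supernatant. Both can stay positive after MUC5AC transcription has faded away, perhaps because the cells are still emptying granules filled in the animal. The evidence is slim and comes from human cultures, so check what happens in dogs as follows.

1. Reserve part of every specimen on the day of surgery. Lift the epithelium with dispase and bank RNA and protein. This baseline matters most, because two later samples can agree simply through both having collapsed.

2. Collect matched outgrowths at one and two weeks. Remove the original tissue first so that its goblet cells contribute nothing.

3. Quantify MUC5AC mRNA with canine primers and several reference genes that you have confirmed are stable between fresh and cultured cells. Take ΔCq as MUC5AC Cq minus mean reference Cq. If amplification is close to fully efficient, the surviving fraction is 2^−(cultured ΔCq − fresh ΔCq). A blank result counts only if the references and fresh MUC5AC amplify.

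4. Separate reduced lysates on 3–8% Tris-acetate gels and probe with an antibody verified on fresh dog tissue. Measure the MUC5AC smear from roughly 500 kDa upward per microgram loaded. Bands at 100–200 kDa may outlive it, and MUC2 or MUC6 would be poor stand-ins.

5. Run the UEA-1 assay on both cells and medium, with identical collection windows, and express each per unit of cell protein. The signal is not specific to MUC5AC, and a high secreted-to-stored ratio can conceal a decline in both.

6. Keep microscopy as corroboration. Tally round and elongated positive cells separately, and stain for CK13 and MUC1, which may hint at squamous change.

Claim sustained production only if transcript and large protein remain clearly measurable, compare acceptably with fresh tissue, and hold through week two along with storage and secretion. Let replicate variation and your first dogs define acceptable levels. Be prepared for failure in this medium, although bulk assays will not tell you whether goblet cells shut down or were overgrown.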